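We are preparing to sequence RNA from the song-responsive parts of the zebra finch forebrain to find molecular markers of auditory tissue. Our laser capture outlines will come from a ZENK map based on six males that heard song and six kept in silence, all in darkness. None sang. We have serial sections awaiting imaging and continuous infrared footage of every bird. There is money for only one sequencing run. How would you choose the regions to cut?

First establish which birds kept still. Song can make finches hop in total darkness, and hopping induces ZENK around the song nuclei. Outlines drawn from all twelve birds could therefore give you markers of movement areas.

1. Score the footage blind to treatment, counting hops, steps and wing movements during each session and the previous hour.

2. Before imaging, choose a stillness cutoff from your resting controls, as there is no validated standard. Only awake, silent birds below it, in either group, should define the map. This step matters most. Report the exclusions, which may select for less responsive birds.

3. Treat this batch as your pilot. If a fraction p qualifies, six usable listeners require about 6/p in total. Budget for twelve or more, but use your own p, since the evidence for that allowance is slim. Run the extra birds before sequencing.

4. Keep the movers as a comparison group, and add birds that move in silence if you can.

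5. Measure the song nuclei, their auditory borders and adjacent movement areas separately. The HVC shelf and RA cup can lie within tens of micrometers of tissue you do not want.

6. Plot expression against movement for each region. Because induction can saturate, try log(expression) = a + b × log(1 + movements) + c × playback, coding playback as 0 or 1. The coefficient c separates playback from movement only if the groups overlap in activity.

7. Inspect the anterior striatum and cerebellum, particularly lobule VI. If a supposedly still bird shows induction there, watch its footage again.

Cut the regions where still listeners exceed still controls, which will probably include NCM, caudal mesopallium and fields L1 and L3. Signal confined to movers may reflect motor commands or bodily feedback. Avoid simply masking every movement area, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both hearing and movement. Collect those separately, and remember that a small sample may miss weak auditory responses elsewhere.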